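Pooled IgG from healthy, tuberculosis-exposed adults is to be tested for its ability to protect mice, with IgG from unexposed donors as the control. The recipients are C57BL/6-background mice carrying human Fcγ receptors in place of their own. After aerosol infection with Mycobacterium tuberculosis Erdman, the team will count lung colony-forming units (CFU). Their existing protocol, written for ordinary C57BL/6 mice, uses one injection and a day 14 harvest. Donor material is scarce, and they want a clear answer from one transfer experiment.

Untreated FcγR-humanized mice can have lower lung burdens than wild-type mice two weeks after infection, yet reach broadly similar burdens by four weeks.

**Question 1. What does this mean for the existing protocol?**

Protection is measured as a drop below the controls. If the controls are already low on day 14, protective IgG may appear to do little. The shared C57BL/6 background therefore does not justify keeping the date. The gap appears while the mice have little specific antibody of their own, and its mechanism is unknown.

**Question 2. How should the team run the experiment?**

They should harvest at about day 21 and inject intraperitoneally one day before and ten days after infection to maintain exposure. This finishes before the rise in anti-human antibodies expected at four to five weeks. A starting amount for a monoclonal is 50 μg per injection, but pooled IgG needs its own dose because only a fraction binds the bacterium.

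Day 21 rests on limited evidence from one laboratory, and colony effects are possible. A local check uses no donor IgG. Infect untreated humanized and wild-type mice in one aerosol run, and harvest seven or eight per strain at each of two, three and four weeks. Choose the earliest time when humanized counts approach wild-type counts and sit well above the detection limit.

For 80% power, use about 16 × (SD/difference)² mice per group, taking the standard deviation from humanized mice and expressing both quantities in log10 CFU. Groups can be balanced by sex.

**Question 3. What should they check before accepting a negative result?**

They should confirm that control burdens left room for the expected reduction, and compare anti-human titers at harvest with baseline. Lungs remain the primary outcome, since spleens can still be negative at three weeks. Undetectable counts should be analyzed as left-censored, for example with a Tobit model.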